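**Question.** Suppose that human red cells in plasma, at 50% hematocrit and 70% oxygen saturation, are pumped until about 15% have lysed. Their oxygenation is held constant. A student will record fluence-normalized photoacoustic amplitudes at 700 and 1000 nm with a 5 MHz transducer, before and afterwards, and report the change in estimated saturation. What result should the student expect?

**Model answer.** The absorber is being released from particles within a turbid sample, so its signal need not stay constant. Indeed, lysis lowers near-infrared amplitude in concentrated blood although hemoglobin is conserved, possibly because scattering falls. Apparent total hemoglobin would drop by roughly 15% here.

For this to mislead, the reported quantity must depend on absolute amplitude. Saturation depends on the ratio of the two amplitudes, and under these conditions their shared loss largely cancels.

The student should therefore solve for oxyhemoglobin and deoxyhemoglobin as usual, and divide oxyhemoglobin by their sum. The estimate should change little, with any upward drift amounting to a few points, comparable to measurement scatter. No lysis correction is needed for this comparison.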